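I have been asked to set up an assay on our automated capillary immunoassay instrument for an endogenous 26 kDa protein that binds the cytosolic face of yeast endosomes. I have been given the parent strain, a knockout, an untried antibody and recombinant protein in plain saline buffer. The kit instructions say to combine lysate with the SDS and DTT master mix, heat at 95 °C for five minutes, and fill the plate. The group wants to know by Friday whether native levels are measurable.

The kit heats a membrane-associated target in SDS, just as a slab-gel western would. Anything lost in that tube will be missing from the capillary too. Solubility in saline does not reassure me, because even compact, detergent-free proteins can lose their signal on boiling. If I only titrated the antibody, I could reject a good reagent over a flat trace.

I will disrupt both strains cold with protease inhibitors, add master mix, and divide each sample. One portion gets 10–15 minutes on the bench, and its partner gets the kit's heating step. The recombinant protein gets both treatments too. Everything goes promptly into one run at matched loads.

Apparent mass may shift without heat, so I will trust only a peak missing from the knockout. The larger specific peak sets our protocol, and a tie favors the kit. I have little evidence on how common this loss is, but checking costs a few capillaries. If both traces are flat, I will try unheated membranes and establish sensitivity with spiked, unheated lysate.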